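A symmetrical gel-filtration peak of formate hydrogenlyase can be missing almost all of one subunit. This bacterial enzyme complex sheds its loosely bound partner during oxygen-free purification, possibly owing to hydrogen in the atmosphere, while its hydrogenase activity remains excellent.

Users of our gradient service meet something similar when they separate ribosomal subunits with EDTA. Removing magnesium also dislodges some proteins, although the subunit peaks remain obvious. Both procedures disturb weakly held parts well before the usual quality check fails.

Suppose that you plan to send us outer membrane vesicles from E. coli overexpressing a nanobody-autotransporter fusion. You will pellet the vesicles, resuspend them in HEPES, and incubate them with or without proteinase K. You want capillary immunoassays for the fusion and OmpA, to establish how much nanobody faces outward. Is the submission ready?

We would add one measurement. OmpA, like those peaks, may look healthy after more sensitive contents have gone. If your vesicles admit protease, inward-facing nanobody will be counted as outward-facing.

For vesicles this is a suspicion. In whole cells making difficult fusions, OmpA can remain about 90% intact while nearly half of soluble periplasmic SurA is digested, so 50% fusion loss need not indicate display. Please choose a protease-sensitive soluble periplasmic protein detectable inside your vesicles, and have us measure it in the same tubes. Credit only fusion loss clearly greater than the marker's, and confirm it by immunolabelling intact vesicles without detergent.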